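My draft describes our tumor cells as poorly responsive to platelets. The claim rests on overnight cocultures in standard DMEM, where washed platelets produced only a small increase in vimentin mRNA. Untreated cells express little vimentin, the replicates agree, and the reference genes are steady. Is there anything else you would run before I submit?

Platelet-driven induction depends partly on the medium, whose calcium may trigger platelets before cell contact. Consistent replicates can therefore all read low.

Repeat the coculture with EGTA added moments before the platelets, spanning 0–3.5 mM in 0.5 mM steps. Look for a peak around 2 mM, roughly equimolar with the calcium; past 3 mM, little induction may survive. Accept the best dose only if attachment, basal expression and the response to TGF-β hold steady. This effect is not widely established, so compare directly against no EGTA before revising your claim.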